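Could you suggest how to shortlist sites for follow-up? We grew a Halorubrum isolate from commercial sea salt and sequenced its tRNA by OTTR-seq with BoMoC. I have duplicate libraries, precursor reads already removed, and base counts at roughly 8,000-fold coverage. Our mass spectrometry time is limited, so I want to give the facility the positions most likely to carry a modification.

Most people would start by taking everything over 5% mismatch that is significant in both duplicates. That would waste instrument time on unmodified G and C, which have higher background than A and U and make up most of your tRNA. At your coverage, the noisier ones beat even a background estimated for their own base, and they do so reproducibly.

Make the required rate depend on the base. **Shortlist G/C sites above 10% and A/U sites above 5%**, provided adjusted p is below 0.05.

To get p, take the 75th percentile of rates for the relevant base as t. For k mismatches in n reads, evaluate BetaCDF(t; k + 1, n − k + 1), then correct by Benjamini–Hochberg. Keep the remaining significant sites on a moderate-confidence reserve list, since some will be real but partial or weakly detected.

These cutoffs are rules of thumb, so plot log rates by base before booking the instrument. If G/C hits are scattered just over the line at positions with no known modification, suspect noise and consider raising it. Strong expected signals such as m¹G37 should survive.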